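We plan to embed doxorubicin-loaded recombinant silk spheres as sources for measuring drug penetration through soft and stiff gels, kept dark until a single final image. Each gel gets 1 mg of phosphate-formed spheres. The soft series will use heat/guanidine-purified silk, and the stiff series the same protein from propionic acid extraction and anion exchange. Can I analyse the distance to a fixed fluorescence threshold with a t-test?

Photobleaching would be most people's concern, but darkness and a single exposure take care of that.

I'm more interested in your treating equal weights of differently prepared material as equal sources. A protein's processing can carry through into the particles it forms, probably by way of its folding, and change what they bind.

A richer source can push a threshold farther out. Your stiff gels are likely to get the richer one, so a t-test could endorse a permeability difference that really comes from purification.

On present, limited evidence, acid-extracted silk with no guanidine step can form spheres twice as negative, with about 70% more doxorubicin aboard, even though its solution is less negative. Supply both series from one pool of loaded spheres. Determine its content from the drop in supernatant concentration, times volume, over sphere mass, and measure release separately. Redissolving precipitated stocks in 6 M guanidine thiocyanate makes their spheres look alike, but hasn't been shown to match their loading, so use the common pool before applying your test.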